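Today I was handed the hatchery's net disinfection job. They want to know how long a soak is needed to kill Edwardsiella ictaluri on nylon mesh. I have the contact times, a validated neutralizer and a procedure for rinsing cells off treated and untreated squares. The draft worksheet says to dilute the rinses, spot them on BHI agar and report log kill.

I will be treating an empty spot as evidence of death, so I need lone survivors to grow. Plain BHI does not guarantee that. This species can come up in patches on it, possibly because only crowded cells cope with peroxide in the agar. Sparse survivors could go unseen, and I would recommend too short a soak.

Catalase restores single colonies, so it goes into the plates for treated and untreated mesh alike. I need 100 U/mL of the bovine liver enzyme, which is 50 mg per litre if our powder is 2,000 U/mg. I will dissolve it fresh, filter it, add it at 45–50 °C and store the plates in a dark refrigerator.

If used nets require selective agar, I will supplement that too and measure its recovery against nonselective catalase agar. Agreement with plain BHI might only mean that both miss cells.

I know of this in only one strain, and the size of the loss is unknown. My first task is therefore to plate tenfold dilutions with and without catalase at 30 °C, looking for separate colonies in proportion to dilution.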